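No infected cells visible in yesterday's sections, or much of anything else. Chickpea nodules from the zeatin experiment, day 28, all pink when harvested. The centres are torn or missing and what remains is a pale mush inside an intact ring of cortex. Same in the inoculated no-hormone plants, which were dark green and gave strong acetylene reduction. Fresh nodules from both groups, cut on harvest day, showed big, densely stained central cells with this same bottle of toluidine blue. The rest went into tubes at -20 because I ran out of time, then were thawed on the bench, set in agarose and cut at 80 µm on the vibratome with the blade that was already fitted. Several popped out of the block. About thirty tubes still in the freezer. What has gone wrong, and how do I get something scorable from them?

Freezing unfixed nodules is almost certainly the cause. Slow freezing at -20 grows ice crystals that rupture the large infected cells, while the tougher cortex survives. A blunt blade and poor grip in the agarose may have added tearing. The damage is permanent, but you may still recover infected zone area.

1. Keep the tubes frozen and trial one or two controls first.
2. Drop frozen nodules straight into cold 4% formaldehyde with 1% glutaraldehyde in phosphate buffer, in a hood. Nick the cortex, vacuum infiltrate for 15 minutes and leave overnight at 4°C.
3. Dehydrate through graded ethanol and embed in Technovit 7100, or paraffin if that's what you have. Both support the centre from within, which agarose cannot.
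4. Cut with a new blade, at 3 to 5 µm for resin or 8 to 10 µm for wax, and stain as before.

If the centres hold, score infected zone area as a fraction of a median section, but don't trust cell size or fine structure. Otherwise, halve the remaining nodules while frozen and immediately photograph them with a scale, recording size but leaving infection unscored. Pink can't stand in for staining here, because cytokinin-treated chickpea can form uninfected pseudonodules with pink centres, though whether your zeatin dose does this is uncertain.

Cell-level scoring will probably need new nodules fixed at harvest, so check for slides or photographs from your fresh sections first. If you repeat, include uninoculated zeatin-treated plants to check for pseudonodules. For future vibratome work, blot nodules dry and use 5 to 6% agarose to stop them popping out.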